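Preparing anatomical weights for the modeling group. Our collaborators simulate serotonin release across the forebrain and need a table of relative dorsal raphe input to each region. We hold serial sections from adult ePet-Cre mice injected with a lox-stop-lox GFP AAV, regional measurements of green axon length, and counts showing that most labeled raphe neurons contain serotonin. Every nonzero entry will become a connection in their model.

Release a weight only after confirming serotonergic markers in that region's GFP axons. Cre-independent expression can leave roughly 1–10% of labeled ascending axons non-serotonergic at high titers, even with reassuring soma counts. If these cluster, the model gains a false connection.

1. Triple-stain each region for GFP, serotonin transporter (SERT) and serotonin, because GFP alone does not establish transmitter identity.
2. Acquire confocal stacks at 63×/1.4 and one Airy unit. Require SERT or serotonin along the fiber across successive planes, which excludes chance intersections.
3. Calculate colabeled GFP length divided by total GFP length per region and mouse. A blanket discount would miss local concentrations of stray axons.
4. Base weights on colabeled length in confirmed terminal fields. Tabulate the remainder as unconfirmed, since real serotonin fibers sometimes stain poorly.
5. Inspect neighboring GFP-negative serotonin axons at equal depth to verify staining, and injected Cre-negative mice to see where leak projects.
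6. Review small or surprising entries most closely. They are probably the most vulnerable, although the frequency of false targets is unmeasured.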